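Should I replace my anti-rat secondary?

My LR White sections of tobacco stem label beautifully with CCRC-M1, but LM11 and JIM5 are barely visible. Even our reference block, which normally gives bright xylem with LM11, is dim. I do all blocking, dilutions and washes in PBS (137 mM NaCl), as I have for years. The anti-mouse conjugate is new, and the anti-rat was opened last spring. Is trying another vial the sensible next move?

Yes, start with the secondary.

Bright mouse CCRC labeling beside weak rat LM and JIM labeling can have a buffer explanation when everything goes through the 500 mM NaCl common in CCRC protocols. In that case you would first try 100 mM for the rat antibodies' washes and secondary dilution. Your slides only ever see 137 mM, in a protocol that has long worked, so keep your PBS and troubleshoot normally.

Two primaries have faded together, and the anti-rat conjugate is the reagent that only they share. The dim reference block also points away from your specimen. Cut neighboring sections from that block, apply LM11, and detect with either the old secondary or a vial known to work. Use the same dilution, incubation time and exposure, and include a section without primary for each vial. Confirm that the filter set suits the fluorophore.

If the other vial restores the signal, replace yours and relabel the stems. If neither works, try fresh aliquots of the primaries and check their dilutions.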